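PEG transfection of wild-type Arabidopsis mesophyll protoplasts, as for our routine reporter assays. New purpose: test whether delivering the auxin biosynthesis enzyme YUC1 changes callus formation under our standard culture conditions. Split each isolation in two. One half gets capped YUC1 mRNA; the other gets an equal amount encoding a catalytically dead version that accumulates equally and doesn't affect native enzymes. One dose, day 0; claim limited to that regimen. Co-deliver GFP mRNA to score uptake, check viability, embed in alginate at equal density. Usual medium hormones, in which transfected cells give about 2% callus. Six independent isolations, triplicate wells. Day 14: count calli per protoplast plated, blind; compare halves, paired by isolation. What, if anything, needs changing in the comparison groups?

The comparison should isolate the effect of YUC1 catalytic activity, so the first task is to find anything else that separates the two halves. Both come from one isolation and receive the same PEG treatment, RNA load and GFP marker. The dead enzyme accumulates equally, which matches the burden of making the protein, and it leaves native enzymes unaffected, so it should not depress the baseline. Untransfected or GFP-only cells would reveal the cost of transfection or expression, but that cost is already shared.

The next issue is whether a callus count means the same thing in each half. Unequal delivery or survival after PEG could mimic an effect, particularly because protoplast division depends on density. However, uptake and viability are checked, and plating density is matched. Active YUC1 might alter later survival, which would distort a count per surviving cell. Here the denominator is fixed at plating, so any such change is properly included in callus yield. Auxin could also alter colony size or appearance, but blind scoring applies the same judgement to both halves, and more colonies reaching a countable stage by day 14 would be a real change in the chosen outcome.

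Auxin might diffuse from transfected cells to their neighbours. Since the halves occupy separate wells and are compared as populations, that spread belongs to the treatment. The mRNA is also expected to be short-lived, and the medium's hormones might mask the extra auxin. Either could produce a null result, but the claim concerns only one dose under standard conditions, so that result would still answer the question. An added-auxin group would test something different.

Finally, the assay needs room to register a change. The 2% baseline comes from cells that have already undergone transfection and corresponds to about 200 calli per 10,000 plated, allowing either an increase or a decrease to be seen. Pairing removes baseline differences between preparations, and the six isolations supply the independent replicates, with triplicate wells improving each estimate.

None of these concerns leaves a gap that another group would fill. The comparison groups need no change, and the experiment should proceed as planned.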